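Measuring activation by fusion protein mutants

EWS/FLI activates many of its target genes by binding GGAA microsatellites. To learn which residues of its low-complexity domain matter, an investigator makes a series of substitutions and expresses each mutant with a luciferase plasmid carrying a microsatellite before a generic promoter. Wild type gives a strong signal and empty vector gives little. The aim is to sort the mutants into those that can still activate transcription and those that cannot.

Test every mutant on the repeat's native promoter as well as on the isolated repeat. A mutant can appear nearly dead on the repeat alone yet equal wild type in native context, and good wild-type controls will not reveal this. Its activity at endogenous genes may be partial, so either reporter alone can mislead. Score the two separately, and call a mutant inactive in these assays only if it fails both. How often they disagree is unknown. Check representative mutants, including negatives, by depleting endogenous EWS/FLI and measuring rescue across many targets.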